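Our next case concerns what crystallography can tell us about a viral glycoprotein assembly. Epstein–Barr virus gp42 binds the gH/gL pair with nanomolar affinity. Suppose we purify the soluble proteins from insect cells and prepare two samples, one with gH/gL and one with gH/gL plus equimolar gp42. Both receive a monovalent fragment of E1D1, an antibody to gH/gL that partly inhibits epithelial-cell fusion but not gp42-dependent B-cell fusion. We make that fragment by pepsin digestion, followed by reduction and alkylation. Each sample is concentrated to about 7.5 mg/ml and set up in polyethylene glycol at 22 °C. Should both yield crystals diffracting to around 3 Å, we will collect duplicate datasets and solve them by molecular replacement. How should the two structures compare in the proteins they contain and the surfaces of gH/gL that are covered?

We should find gH, gL and the E1D1 fragment in both structures, with gp42 additionally present in the second. The antibody should cover the same patch of gH/gL in each, while gp42 covers a separate surface that is free of either partner in the first structure.

We might wonder whether the antibody fragment could displace gp42 and leave us with the same complex twice. For that to happen, their sites would have to overlap, or binding at one would have to weaken the other severely. Yet B-cell fusion requires gp42 to bind gH/gL, and E1D1 leaves that fusion intact. We therefore have good reason to expect simultaneous binding, and a monovalent fragment is even less likely to obstruct gp42 than a whole antibody. The partial inhibition of epithelial fusion concerns a route that does not use gp42.

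The concentrations also favour a complete assembly. At 7.5 mg/ml, a complex of roughly 170 kDa is present at about 45 micromolar, some thousand times or more above a nanomolar dissociation constant. Equimolar gp42 should therefore be almost entirely bound.

At around 3 Å, we can trace the ordered chains and map their interfaces, although flexible loops and glycans may be poorly defined. When we superimpose the two models, we should see a shared antibody footprint and additional density for gp42, showing us which further surface of gH/gL is covered in the assembly used to enter B cells.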